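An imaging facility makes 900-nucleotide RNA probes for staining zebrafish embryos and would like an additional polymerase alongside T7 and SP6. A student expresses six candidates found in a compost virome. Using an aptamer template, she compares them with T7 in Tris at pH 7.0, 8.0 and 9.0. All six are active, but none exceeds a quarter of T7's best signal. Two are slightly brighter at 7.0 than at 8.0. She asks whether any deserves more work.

**1. Which detail matters most?**

Two candidates do best at the lowest pH tested, so their optima have not been bracketed. Phage polymerases can have a steep peak near 6.5 that shows up as only a slight rise at 7.0. Ordinary T7 conditions may undervalue such an enzyme by a factor of roughly two to six. Her series stops too early, and simply adding 6.0 could step over the peak. Support for this behavior comes from very few enzymes, so she must test hers directly.

**2. How should she repeat the screen?**

Above all, she should run all six and T7 at pH 6.5 as well as 7.5 before rejecting any. Spare wells go to 6.0 and 8.0. A temperature of 37 °C is sensible, since nothing about compost suggests cold adaptation.

Each template needs a consensus promoter drawn from several upstream regions of the matching genome, as a fixed stretch before the capsid gene can be incomplete. Tris holds acidic pH badly, so she should substitute 40 mM MES at 6.0–6.5 and HEPES at 7.0–8.0. She should verify pH at 37 °C with nucleotides and magnesium added, and try two buffers at a shared pH to reveal buffer effects.

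Enzymes that remain weak get half-unit steps from 6 to 9, with further points beyond any winning edge. Adjustments to promoter, temperature and magnesium follow.

**3. How should she pick the winner?**

She should dilute all reactions into a single neutral dye solution, so that acidity cannot distort the reporter, and calculate:

Score = (best candidate signal − blank) / (best T7 signal − blank).

High scorers then transcribe an actual probe. Purified mass multiplied by the full-length share on denaturing electrophoresis gives the deciding figure, because success on short RNA may not carry over. Should double-stranded RNA matter for staining, she should assess it with integrity, including a pH-matched T7 control. If probe synthesis had to run at one set pH, she would rank there instead.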